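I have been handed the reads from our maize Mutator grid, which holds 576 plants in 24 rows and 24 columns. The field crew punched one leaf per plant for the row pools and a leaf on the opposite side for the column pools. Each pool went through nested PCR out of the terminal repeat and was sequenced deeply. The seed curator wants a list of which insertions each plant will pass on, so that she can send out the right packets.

My first thought is to demand both junctions and a heterozygote's share of reads, but that would discard real insertions. Each junction has its own repeat variant and flank, and efficiency differences compound as e^n. A relative efficiency of 0.89 over 40 cycles leaves about 1%. Even with deep sequencing, perhaps a quarter of sites could show only one end, and genotype will explain little of the spread in counts.

What I can trust is that a given junction behaves similarly in both its pools. Since opposite leaves should rarely share a somatic insertion, agreement between axes will be my filter.

1. I will validate reads by the transposon bases beyond the primer and require alignments to start near the junction.
2. I will shift reverse-read starts eight bases left for the nine-base duplication, then sum both ends. One end is enough.
3. I will keep reads with up to four equally good alignments, choose each insertion's best-supported location, and flag ties.
4. I will merge positions within about three bases only if they share pools, because distinct insertions can be adjacent.
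5. I will multiply each count by the mean pool total divided by its own pool's total, then set a low floor from background in unrelated pools.
6. I will call sites above that floor in exactly one row and one column, even if those counts differ tenfold.
7. I will label single-axis sites probably somatic and ubiquitous sites ancestral. Sites in several rows and columns are shared germinal insertions that need genotyping.

Afterwards, row and column counts should correlate, and calls should spread evenly across pools. Clusters of single-axis sites suggest active plants, so those intersections need scrutiny. End bias depends on protocol, so I should measure ours among two-axis calls. All this only implies heritability, so I will request progeny tests that include weak and one-ended calls.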